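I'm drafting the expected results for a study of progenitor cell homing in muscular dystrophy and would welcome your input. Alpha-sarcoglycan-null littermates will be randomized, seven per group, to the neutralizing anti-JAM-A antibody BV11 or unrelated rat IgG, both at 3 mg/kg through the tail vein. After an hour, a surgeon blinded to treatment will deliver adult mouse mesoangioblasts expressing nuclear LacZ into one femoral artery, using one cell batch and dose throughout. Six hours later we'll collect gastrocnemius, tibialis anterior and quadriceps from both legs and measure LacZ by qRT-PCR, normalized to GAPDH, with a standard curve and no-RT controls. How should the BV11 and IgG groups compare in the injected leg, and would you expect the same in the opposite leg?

JAM-A helps stabilize endothelial junctions, so neutralizing it should make it easier for mesoangioblasts lodged in muscle microvessels to cross into the tissue. At six hours, LacZ mainly reports cells arriving and staying, with little contribution from proliferation.

Could a systemic antibody also cause general leakiness and oedema? That would matter if it were severe enough to impair perfusion, which is unlikely after one dose over seven hours, because VE-cadherin junctions still provide the main barrier. Modest extra fluid would not change a LacZ-to-GAPDH RNA ratio either.

The two legs receive the same antibody exposure but very different numbers of cells. The injected leg gets the first pass, while cells that escape into the veins are largely trapped in the lungs before they can reach the other side.

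I would therefore expect higher LacZ with BV11 than with IgG across the three injected-leg muscles, although the size of the increase needs measuring. In the opposite leg, expect signal near the detection limit in both groups, with no clear difference.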